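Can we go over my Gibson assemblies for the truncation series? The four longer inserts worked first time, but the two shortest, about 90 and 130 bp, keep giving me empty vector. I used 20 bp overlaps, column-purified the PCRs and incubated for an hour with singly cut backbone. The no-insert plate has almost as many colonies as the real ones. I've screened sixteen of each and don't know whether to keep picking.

Stop picking. Your no-insert plate says that nearly all the colonies are background, from uncut or reclosed vector. The short inserts are probably also assembling poorly, because the exonuclease can chew through much of a small fragment before it anneals, and columns can recover them inefficiently.

I'd fix both problems in one go:

1. Remake the backbone. Amplify it from about 1 ng of plasmid with a proofreading polymerase, treat with DpnI for an hour and purify. Alternatively, digest longer, dephosphorylate and gel-purify, adding a second enzyme only if your overlaps still match the ends.
2. Run the purified inserts on a 2% gel to confirm that they survived cleanup and aren't mostly primer dimer.
3. Use a five- to tenfold molar excess of insert. For 50 ng of a 5 kb backbone, that's about 5 to 9 ng of the 90 bp fragment or 7 to 13 ng of the 130 bp one.
4. Set up on ice, transfer straight to a block at 50 °C and incubate for 15 minutes, which is enough for two pieces.
5. Transform alongside a no-insert control and one of the longer inserts that worked. Screen about eight colonies each, but only if the real plates clearly beat the background.

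For colony PCR, choose flanking primers that give about 200 bp from empty vector and run that control alongside. A 90 bp gain is obvious at that size but easily missed in a plasmid digest, so recheck your existing clones if that's how you screened them.

If this round fails, or you're ordering primers anyway, skip assembly. Use your shortest successful clone as the template for inverse PCR, with outward-facing primers that omit the unwanted stretch, then treat with kinase, ligase and DpnI. For nested truncations this is often the easiest route, since there's no small fragment to lose. Sequence across the junction, where an occasional base goes missing.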